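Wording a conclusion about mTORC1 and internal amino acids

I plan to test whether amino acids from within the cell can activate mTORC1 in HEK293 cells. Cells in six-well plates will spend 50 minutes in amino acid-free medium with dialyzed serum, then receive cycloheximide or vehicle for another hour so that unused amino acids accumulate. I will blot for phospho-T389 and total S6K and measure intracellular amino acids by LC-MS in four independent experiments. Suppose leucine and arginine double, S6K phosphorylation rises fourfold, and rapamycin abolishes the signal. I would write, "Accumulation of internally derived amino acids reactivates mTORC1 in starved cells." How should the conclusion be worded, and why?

The usual starvation and refeeding experiment supports a causal claim because amino acids are the only thing restored. Here, their rise is produced by stopping translation, so the same inference requires that cycloheximide reach mTORC1 only through the amino acid pool.

Several parts of that argument hold. Amino acid-free medium and dialyzed serum leave little external free amino acid, making protein breakdown the likely source. Some could come from ingested serum protein, but it would still be released inside the cell. Total S6K controls for changes in substrate abundance, and four independent experiments should resolve a fourfold response. Whole-cell LC-MS does not give concentrations at the sensors, although doubling leucine and arginine makes increased sensing plausible.

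The requirement for a single route is harder to satisfy. Blocking translation also depletes short-lived proteins, including the mTORC1 inhibitor REDD1, whose half-life is on the order of minutes. An hour is ample for its loss to relieve inhibition through TSC and Rheb. Starvation does not exclude this explanation, because residual amino acids could permit signalling while serum maintains growth factor input. Leucine and arginine could then double while contributing only part of the response, or very little.

Rapamycin cannot distinguish these routes, since both end at mTORC1. Nor does the size of the response help, because a twofold change in input could readily produce a fourfold output in either a purely nutrient-driven or a mixed mechanism. Every proposed observation is thus compatible with both explanations.

The conclusion should read, "In amino acid-starved HEK293 cells, cycloheximide increased intracellular leucine and arginine and stimulated rapamycin-sensitive S6K phosphorylation, consistent with mTORC1 activation by internal amino acids, although other effects of translation arrest were not excluded." Confidence in mTORC1 activation is high. An amino acid contribution is likely but unproven, because loss of a short-lived inhibitor could give the same result.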